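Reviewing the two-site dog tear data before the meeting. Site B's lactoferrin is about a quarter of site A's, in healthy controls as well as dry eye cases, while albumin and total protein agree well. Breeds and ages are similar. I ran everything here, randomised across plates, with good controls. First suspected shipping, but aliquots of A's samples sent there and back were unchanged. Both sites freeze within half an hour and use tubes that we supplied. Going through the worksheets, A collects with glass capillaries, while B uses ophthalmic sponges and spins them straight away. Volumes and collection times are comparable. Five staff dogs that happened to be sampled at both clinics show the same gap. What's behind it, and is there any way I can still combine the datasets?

My best bet is that B's sponges retain lactoferrin. Absorbents hold back proteins selectively, and lactoferrin is positively charged and sticks to many materials, so it can be lost while albumin passes through. The staff dogs point to collection rather than population, and matching total protein argues against dilution. Different reflex tearing is possible, but that should shift albumin too.

To check and fix it:

- I'll split pooled capillary tears, putting a typical collection volume through B's sponges and leaving the rest untouched. Roughly 25% lactoferrin recovery with normal albumin would confirm it.
- I'll repeat this at several concentrations and volumes, since saturable binding would hit weak or small samples hardest.
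- If B kept the sponges, I'll try eluting with buffer containing 0.5 to 1 M NaCl and 0.05% Tween 20, then dilute and check assay compatibility.

I can combine albumin and total protein now, keeping site in the model. For lactoferrin, I'll compare cases with controls within each site on a log scale, then pool the ratios if they agree. Multiplying B by four isn't defensible from five dogs. A conversion would need consistent recovery and perhaps 20 to 30 paired collections, including dry eyes. If recovery varies, A becomes the primary dataset and B supporting evidence.

At the meeting, I'll propose capillaries at both sites from now on. If B needs an absorbent, I'll put the candidates through the same split test for every analyte, since one that releases lactoferrin may retain something else.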